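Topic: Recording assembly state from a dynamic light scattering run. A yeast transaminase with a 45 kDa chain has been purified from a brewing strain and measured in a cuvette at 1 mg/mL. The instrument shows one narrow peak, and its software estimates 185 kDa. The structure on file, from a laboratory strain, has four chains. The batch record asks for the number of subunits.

Enter the estimate as an apparent mass for now. This instrument measures diffusion, converts it to a radius and assumes a standard globular shape to obtain mass. Elongated particles read high, compact ones read low, and neighbouring oligomers merge into one peak. A mixture of dimers and hexamers could thus reproduce the expected tetramer.

1. Compare the brewing strain's sequence with the structure's. A difference of one cysteine can be enough to change the assembly, although how often this happens is uncertain.

2. Compare reducing and non-reducing SDS-PAGE. If you find disulfide-linked dimers, make the following measurements both with and without DTT.

3. Obtain masses that do not rely on shape. Use mass photometry near 100 nM and native mass spectrometry in volatile buffer from about 0.2 µM up to the cuvette's 22 µM of subunits. Compare the methods at their closest concentrations.

4. Repeat at intervals after dilution. Populations that shift are equilibrating, while a constant mixture suggests covalent or kinetic trapping.

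Record the species actually observed, together with strain, concentration, buffer and redox state.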